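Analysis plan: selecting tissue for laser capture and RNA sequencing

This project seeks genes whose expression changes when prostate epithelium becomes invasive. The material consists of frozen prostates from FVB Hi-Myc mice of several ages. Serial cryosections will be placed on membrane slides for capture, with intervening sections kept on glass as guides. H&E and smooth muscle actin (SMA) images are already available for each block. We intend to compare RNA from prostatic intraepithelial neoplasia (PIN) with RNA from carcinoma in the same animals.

Unsheathed glands appear in MYC-driven prostate before invasion does, because cribriform PIN often loses almost all its muscle while some basal cells survive. Capturing by SMA alone would therefore mix pre-invasive RNA into the carcinoma sample.

Each capture section will be flanked by guides stained for p63, accepted only if benign glands stain. After examining SMA-poor borders on both guides, we will collect four pools:

1. The PIN pool takes polarized atypical epithelium with open lumens and a mostly complete basal layer.
2. The cribriform pool takes confined, lumen-bridging lesions with any basal cells.
3. The apparent microinvasion pool takes small stromal buds, with p63 status logged.
4. The carcinoma pool takes only infiltrating glands devoid of basal cells on both guides.

Pools 3 and 4 will never be merged. Buds will be sought beside their cribriform source glands regardless of nucleolar size, as they look less atypical than PIN. Neither low Nkx3.1 nor high MYC will be used to verify pool identity.

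These definitions have only descriptive support. Before cutting, we will map several blocks with and without p63 to gauge misassignment and finalize selection rules.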